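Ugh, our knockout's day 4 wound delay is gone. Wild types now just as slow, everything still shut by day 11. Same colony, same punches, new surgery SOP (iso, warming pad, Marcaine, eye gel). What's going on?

My best bet is the Marcaine. Bupivacaine at the wound site can slow early closure for days, possibly by damping inflammatory signals. That can erase the wild types' advantage even though both genotypes get it and final closure is unchanged. It doesn't happen in every setting, so test it in yours. Check the vial too, since some Marcaine contains epinephrine, which cuts blood flow, and infiltration itself can distort the punch.

Next I'd suspect the pad, since overheating can injure skin and dry fresh wounds. Measure its surface and keep it around 37°C. Isoflurane is less likely unless anaesthesia now runs much longer, and I'd ignore the eye gel.

First compare raw day 0 and day 4 areas with your old cohorts, to confirm that starting sizes match. Then, with your vet's agreement, randomise both genotypes to Marcaine or saline on the new SOP, starting with six to eight per group and giving all buprenorphine. Photograph daily, trace blind and test whether the genotype gap over days 0 to 5 shrinks with Marcaine. Day 4 histology on extra mice separates epithelial migration from contraction.

If omitting Marcaine restores the speed and the gap, amend the SOP to use buprenorphine for both genotypes. If it doesn't, compare the full old and new procedures, including any changes in hair removal or NSAID use. Keep this cohort's data, but report it as no difference detected under bupivacaine, which may mask one.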